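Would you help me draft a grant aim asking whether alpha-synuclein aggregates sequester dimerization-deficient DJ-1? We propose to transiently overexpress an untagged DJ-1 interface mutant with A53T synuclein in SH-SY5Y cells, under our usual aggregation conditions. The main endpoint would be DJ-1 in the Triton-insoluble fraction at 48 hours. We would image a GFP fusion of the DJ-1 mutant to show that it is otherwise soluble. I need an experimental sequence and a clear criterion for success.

Build the aim around what the DJ-1 mutant does without synuclein aggregates. Overexpressed in HEK293FT cells, the untagged SOD1 monomer F50E/G51E becomes roughly as insoluble as the disease mutant A4V within 48 hours, although fluorescent fusions of the human protein look soluble. Carrying that over to DJ-1 in your cells would be an extrapolation, but it shows that your endpoint and control could both look convincing with no sequestration at all. I would write the aim as follows.

"We will first express the untagged interface mutant alone, beside wild-type DJ-1 and an aggregating standard. Using the cells, DNA dose, harvest time and Triton extraction of the main experiment, we will compare pellet-to-supernatant ratios in three repeats. A baseline near wild type that rises with synuclein at matched total DNA will indicate induced insolubility.

"If the baseline is high, we will attempt to lower it by reducing expression, and judge that attempt by repeating the fractionation. A construct that still pellets will be measured with and without synuclein at 24 and 48 hours. We will not subtract a constant background, since co-expression can lower the insoluble amounts of two proteins early even when both pellet later.

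"We will then seek independent evidence of association. Cells expressing fluorescent fusions will receive 0.1% saponin for 30 minutes before fixation, and we will score DJ-1 retained in synuclein inclusions. Retention and pelleting can disagree, and we will not presume that either is the better guide. Each fusion will also be expressed alone, the tags will be exchanged, and tag-dependent outcomes will be considered inconclusive."

For your success criterion, require a synuclein-dependent rise in insoluble DJ-1 supported by retention with both tag arrangements. Make the fractionation of the DJ-1 mutant alone your first milestone, in place of the GFP solubility figure.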